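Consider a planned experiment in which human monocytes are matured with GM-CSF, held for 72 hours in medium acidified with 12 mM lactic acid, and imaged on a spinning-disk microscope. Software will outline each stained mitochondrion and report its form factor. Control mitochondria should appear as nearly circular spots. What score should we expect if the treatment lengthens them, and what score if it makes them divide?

The software sees connected bright pixels and computes F = P²/(4πA) from their perimeter and area. For a circle of radius r, P = 2πr and A = πr², so F = 1, the minimum. Smaller circles also give 1, so division cannot appreciably lower this baseline.

Now lengthen the spot into a round-ended rod of width w and length 3w. Then P = (4 + π)w and A = (2 + π/4)w², giving F ≈ 1.46.

Instead, let the circle touch a bud of radius kr. Perimeters and areas add, so F = (1 + k)²/(1 + k²). At k = 1/4, F ≈ 1.47. Two equal neighbors outlined as touching circles give 2.

Elongation, budding and optical merging can therefore all raise F. Since scale cancels from the formula, size must be measured separately. Compare length and area with the 72-hour controls, and inspect high scorers blind to condition.

Report a rise as reduced circularity. Favor elongation if the objects are longer, smooth tubules, and fission if they are small budded forms among smaller fragments.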